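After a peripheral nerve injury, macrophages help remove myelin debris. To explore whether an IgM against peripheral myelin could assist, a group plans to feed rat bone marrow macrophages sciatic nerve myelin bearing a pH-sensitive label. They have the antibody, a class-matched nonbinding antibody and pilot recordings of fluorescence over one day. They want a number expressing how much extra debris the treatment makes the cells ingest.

The customary number is test signal divided by isotype signal, which silently assumes that the isotype does nothing. Yet control IgM can reduce myelin uptake by microglia. That observation comes from just one laboratory and product, so its relevance to these macrophages needs measuring.

Fluorescence accumulates as cargo reaches acidic compartments. Let V be the background-corrected amount with vehicle alone, T the amount with test antibody, and C the amount with isotype. Then:

ln(T/C) = ln(T/V) − ln(C/V).

The first term on the right is the extra ingestion being sought. Whenever C falls below V, subtracting the second adds a spurious gain. Setting T = V and C = 0.75V gives T/C ≈ 1.33 with no stimulation whatsoever. Separating the terms requires V, and the procedure follows.

1. Give every plate all three conditions, each with cells and myelin, in identical preservative-free buffer. Supply complement, for instance through 0.5% unheated serum.
2. Where wells permit, dose both IgMs at 20 and 80 µg/mL, and test their vehicle-normalized slopes against zero.
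3. Record at two-hour intervals for 24 hours, using the areas under the corrected curves as T, C and V.
4. Form all three log ratios within each of n independent experiments, with n at least three. Report each interval as exp(mean ± t × SD/√n), using n − 1 degrees of freedom.
5. Conclude that ingestion rose only when the whole T/V interval exceeds 1. Specificity additionally requires this of T/C, which alone cannot establish a rise.
6. If C/V strays from 1, test another nonbinding IgM. Challenge any enhancement with Fc blockade, which should diminish it, and unrelated membranes, which should eliminate it.
7. Verify uptake through a myelin protein in lysates, measuring C/V afresh for every readout and duration. Cytochalasin D demonstrates internalization, but removes V too and so cannot verify stimulation.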